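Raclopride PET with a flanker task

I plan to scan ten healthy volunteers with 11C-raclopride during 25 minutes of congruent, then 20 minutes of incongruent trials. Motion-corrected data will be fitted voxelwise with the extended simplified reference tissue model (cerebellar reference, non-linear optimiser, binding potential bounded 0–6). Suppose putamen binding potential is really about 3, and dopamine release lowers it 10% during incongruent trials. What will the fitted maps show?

The change being sought is a fall in binding potential from 3.0 to 2.7. Bounds could bias it if many fits ran into 0 or 6, because truncation would shift their averages. Both values, however, lie near the middle of that range. With a rough voxel uncertainty of 0.3–0.5, either limit is at least five standard deviations away. Clipping may matter in low-binding tissue or occasional failed fits, but it should be negligible in putamen.

The next question is whether the tracer responds quickly enough. Taking a tissue efflux constant of roughly 0.3 per minute, the effective washout rate is 0.3 divided by one plus the binding potential. It rises from about 0.075 to 0.081 per minute, giving a response time of around 12 minutes. The 20-minute block therefore captures much of the response, with activity ending roughly 6–8% below its unchallenged course. Equilibrium is not required, because the model fits this transition. A sustained change should be recovered, although slowly developing release would give a smaller estimate.

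That signal must compete with noise. Carbon-11 has a half-life of about 20 minutes, leaving 43% of the activity at the switch and 22% at the end. The baseline also rests on only 25 minutes of data. An individual voxel's difference could therefore be as uncertain as the 0.3 effect itself. Averaging ten people reduces that uncertainty about threefold, and pooling putamen voxels reduces it further.

The maps should show putamen binding potential near 3 during congruent trials and near 2.7 during incongruent trials, without material distortion from the bounds. Individual difference maps will be speckled, including some apparent increases. The group map should show a decrease of about 10%, although only patches may survive voxelwise correction, and the putamen average will display the effect most clearly.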